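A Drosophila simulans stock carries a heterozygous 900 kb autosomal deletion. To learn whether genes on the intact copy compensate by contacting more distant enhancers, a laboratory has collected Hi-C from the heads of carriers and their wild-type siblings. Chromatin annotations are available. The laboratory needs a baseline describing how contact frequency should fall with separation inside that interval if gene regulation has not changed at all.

Wild-type signal P(s) combines contacts within copies and between paired homologs. If f(s) is the inter-homolog fraction, the within-copy signal is proportional to P(s)[1 − f(s)].

Removing the partner also lets the remaining fibre refold. Calling that factor R(s), the single-copy signal is

U(s) ∝ P(s)[1 − f(s)]R(s).

The log-log slope therefore changes by

Δb = d log(1 − f)/d log s + d log R/d log s.

Coverage matching removes neither term. The first is negative because f grows with separation. Using phased cis reads as the baseline assumes that the second is zero. Yet whole-chromosome simulations predict that it outweighs the first, probably through greater flexibility. Relatively more distant contacts can thus appear without regulatory change.

To estimate Δb, simulate two tethered, semiflexible homologs. Delete the interval from one, keep the flanks paired and chromatin states fixed, and rerun the dynamics. Count contacts within 160 nm across a few hundred trajectories, then fit simulations and coverage-matched data over the same linear range.

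Flattening remains untested for short intervals, so use this geometry's prediction as the baseline and check whether inactive chromatin follows it.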